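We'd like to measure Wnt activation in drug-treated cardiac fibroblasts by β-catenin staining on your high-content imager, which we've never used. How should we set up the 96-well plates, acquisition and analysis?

Start with a pilot plate comparing vehicle with CHIR99021 (3 to 10 µM) and Wnt3a (100 ng/mL) at 4 and 24 hours. Seed about 5,000 cells per well in black, optical-bottom plates, with PBS in the outer wells. Use triplicates, matched DMSO and no-primary controls.

Fix in 4% PFA for 15 minutes, permeabilise with 0.2% Triton, and stain for total β-catenin with Alexa 647, plus DAPI and phalloidin 488.

Book assisted setup and bring your plate's specifications. Take 9 to 16 fields at 20x, confocal if available, with constant exposures that leave CHIR wells unsaturated.

Segment on DAPI and report background-subtracted nuclear and perinuclear intensities, their per-cell ratio and cell count. Look for both nuclear intensity and the ratio to rise, checking that they do with CHIR, because treatments such as TGFβ can brighten the whole fibroblast without activating Wnt transcription. This may not hold in every fibroblast type, so confirm hits by AXIN2 qPCR, which is also the better readout if staining shifts are small. Take well medians across three independent cell preparations.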